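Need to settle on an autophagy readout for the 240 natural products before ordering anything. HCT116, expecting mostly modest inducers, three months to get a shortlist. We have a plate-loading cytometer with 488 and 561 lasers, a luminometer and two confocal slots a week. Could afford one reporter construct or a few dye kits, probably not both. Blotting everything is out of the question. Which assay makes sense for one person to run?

I'd buy mCherry-GFP-LC3B and read it by flow. Your lasers suit it, and it detects modest flux changes, whereas dyes can confuse induction with lysosomal blockade. Luminescent LC3 HiBiT is better if many of your compounds fluoresce.

1. Allow a month to make and validate stable, low-expressing reporter and control pools (delete LC3 from the same plasmid).
2. Screen both in 96-well plates at 1 and 10 µM, in three independent runs. Include DMSO, 250 nM Torin 1 and 100 nM bafilomycin A1 on every plate.
3. Collect 5,000 to 10,000 live singlets per well. Normalise each colour's median to DMSO, then divide reporter by control. Rank by GFP loss (autolysosome formation), supported by mCherry loss (degradation). Both can fall together, so their ratio can hide modest inducers. This varies between systems, so first pilot Torin at 6 and 16 hours to choose your timing, and use the ratio if mCherry stays stable.
4. Retest hits as dose responses, including parental cells to catch compound fluorescence.
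5. Confirm the best ten by confocal and LC3 blots with and without bafilomycin.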